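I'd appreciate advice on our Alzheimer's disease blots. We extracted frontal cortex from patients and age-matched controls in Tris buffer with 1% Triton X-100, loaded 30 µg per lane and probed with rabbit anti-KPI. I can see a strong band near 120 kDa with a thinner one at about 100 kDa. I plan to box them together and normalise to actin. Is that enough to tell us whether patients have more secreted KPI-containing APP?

No, because your lower band may be one that neither sAPPα nor sAPPβ antibodies recognise, possibly immature APP or APLP2. Evidence for it is limited, so check by co-probing with mouse cleavage-specific anti-sAPPα and running anti-sAPPβ in adjacent lanes. Box only the KPI band that overlaps the upper sAPPα band, stopping at the dip above 100 kDa. Report this as pooled APP-KPI, since Triton also extracts full-length APP that migrates there. To compare secreted forms between patients and controls, measure the upper band from each cleavage-specific antibody.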